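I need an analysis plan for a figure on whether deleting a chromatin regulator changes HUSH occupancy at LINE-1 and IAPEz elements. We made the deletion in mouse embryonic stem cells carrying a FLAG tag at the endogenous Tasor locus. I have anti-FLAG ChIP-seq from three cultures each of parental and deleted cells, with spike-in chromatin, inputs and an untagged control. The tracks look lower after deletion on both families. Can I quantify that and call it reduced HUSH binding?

Yes, provided the decrease holds across replicates. A ChIP signal can misrepresent HUSH when the protein pulled down is MPP8, which also binds chromatin without the complex, especially at TRIM28-bound LTR elements such as IAPEz. In that situation you would need TASOR profiles and a split by TRIM28 occupancy to interpret it. Your tag is on TASOR, the defining subunit, and you measured it in both conditions. An ordinary differential binding analysis will answer your question.

1. Align all libraries with the same settings. Treat multimapping reads consistently, using unique reads for claims about individual copies and summed counts for claims about families.

2. Call peaks against input, and discard those also found in the untagged control. Merge the reproducible peaks from both genotypes into one set of regions.

3. Count reads in those regions for every sample. Derive scaling factors from the spike-in, after checking in the inputs that its proportion was similar across samples. Scaling to total reads in peaks could hide a widespread decrease.

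4. Check that the replicates agree, then test for differences with a count model such as DESeq2, supplying your scaling factors. Report log2(deleted/parental) with adjusted P values.

5. Annotate the regions by repeat family. Plot LINE-1 and IAPEz separately, since you are making a claim about each, and show the variation among cultures.

6. Run a FLAG immunoblot on both lines. This tells you whether lower occupancy comes with a smaller supply of TASOR protein. If you also want to claim that silencing is impaired, blot for LINE-1 ORF1 protein.

Where normalized signal falls reproducibly, write that HUSH occupancy is reduced. That reading holds for IAPEz as well as LINE-1, and the figure needs no further ChIP experiments.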